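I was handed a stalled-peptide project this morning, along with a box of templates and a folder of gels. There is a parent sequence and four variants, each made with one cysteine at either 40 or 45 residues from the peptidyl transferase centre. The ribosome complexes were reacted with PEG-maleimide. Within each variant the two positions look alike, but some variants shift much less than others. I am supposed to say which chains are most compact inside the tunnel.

Both cysteine positions are probably outside the ribosome. At 3.5 Å per residue, a 100 Å tunnel holds about 28 extended residues, and making ten of them helical at 1.5 Å each only brings that to 34. The agreement between 40 and 45 also suggests that I am looking at plateaus. Their heights vary by construct, and extended chains can sit below compact ones, so choosing the faintest shift could give me the least compact chain. I cannot just flip the ranking, since compact chains can have low plateaus too. Shielding outside the tunnel might explain this, but that is untested.

What I need is the point where each curve drops. I will add single cysteines at 35, 30, 25 and 20 in all five backgrounds, and keep going if a floor or plateau is missing.

I will label old and new complexes together after isolation, using 1 mM of 5 kDa PEG-maleimide on ice for two hours. Then I will quench, precipitate the peptidyl-tRNA and take shifted/(shifted + unshifted), with background removed. Each curve gets divided by its own plateau, and I will note the interval where it passes one half. Whichever chain stays protected furthest out is the most compact.

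I expect protection into the low twenties for extended chains and the low thirties for compact ones, but that guidance comes from just one peptide. I therefore want a known compact reference and an extended one, cut just before the motif is complete and held on mRNA with no stop codon. The full motif on such mRNA must retain its boundary. I also need to see buried cysteines react after RNase release, even if only partially.

My report will not separate a local helix from distributed compaction. I will test arrest on its own, since an extended variant might stall perfectly well.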